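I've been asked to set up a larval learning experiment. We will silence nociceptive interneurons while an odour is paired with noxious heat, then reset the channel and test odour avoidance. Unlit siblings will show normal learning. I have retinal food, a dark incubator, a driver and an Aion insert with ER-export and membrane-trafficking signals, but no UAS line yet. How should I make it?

My insert is already optimised for delivery, and my controls will carry it too. When delivery improves, the necessary dose drops, and exceeding it can disrupt function with the tool still off.

If I chose maximum expression, my unlit siblings might sense the punishment poorly and learn less. That would narrow the difference between groups, and I could underrate these neurons' role in learning.

I know that this enhanced Aion impairs baseline nociception from 20×UAS, though not why, and that 5×UAS is enough to silence these cells. I'll therefore use 5×UAS pUAST-attB at attP2, with no translational booster. Before any activating light, I'll compare dark-reared, retinal-fed larvae with parental and no-retinal controls for both heat responses and learning. I'll increase expression only if those are normal and inhibition proves too weak.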